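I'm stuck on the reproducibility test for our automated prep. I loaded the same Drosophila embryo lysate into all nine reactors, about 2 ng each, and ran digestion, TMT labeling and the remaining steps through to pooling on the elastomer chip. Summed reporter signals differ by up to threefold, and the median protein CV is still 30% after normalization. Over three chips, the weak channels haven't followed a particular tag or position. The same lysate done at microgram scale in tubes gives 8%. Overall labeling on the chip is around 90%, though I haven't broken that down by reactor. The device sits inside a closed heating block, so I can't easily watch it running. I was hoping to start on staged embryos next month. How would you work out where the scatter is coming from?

My best bet is uneven labeling from evaporation or bubbles, since 90% overall could hide a few bad reactors. Warm elastomer loses water and acetonitrile and can absorb TMT. Next come incomplete emptying and adsorption, although normalization should largely correct simple volume losses.

First, search your existing data with TMT as a variable modification. Weak channels that are relatively enriched in partially labeled peptides indicate poor labeling, while enrichment in missed cleavages indicates poor digestion.

Then run your real reagents with dye, opening the block to photograph each step. If volumes shrink, add water reservoirs and digest for 2 to 3 hours at 37 °C. If reactors bubble or darken on acidification, suspect the quench. In PDMS, hydroxylamine followed by formic acid can do both, and bubbles can block outlets at random. Try 50 mM Tris final, pH 8, for an hour with shaking instead. If gas persists and you use TEAB, it may be carbon dioxide, so switch to 50 mM HEPES, pH 8.5, or acidify after collection.

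For poor labeling, give two additions of fresh TMT, aiming above 98%. If weak channels mainly lack hydrophobic peptides, add 0.02% dodecyl maltoside and rinse each reactor twice.

If it's still unclear, run one chip with bulk digest and another with prelabeled peptides. Tight CVs on both implicate digestion, on only the second implicate labeling, and on neither implicate loading, recovery or measurement. Also inject your tube pool at 18 ng, since low ion counts alone inflate CVs. Microliter preps in low-bind plates are a good fallback for next month.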